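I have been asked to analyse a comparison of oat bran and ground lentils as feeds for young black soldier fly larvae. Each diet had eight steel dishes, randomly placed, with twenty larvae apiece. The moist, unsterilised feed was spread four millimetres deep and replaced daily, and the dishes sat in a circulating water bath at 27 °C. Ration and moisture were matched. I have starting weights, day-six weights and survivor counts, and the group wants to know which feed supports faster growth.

My first thought is whether the two groups lived at the same temperature. In a deep mass of moist feed, heat from microbes and larvae can build up faster than it escapes. Different feeds warm on different days, so with bulk boxes I would want core readings from the whole run before crediting nutrition.

Here, though, the feed was a four-millimetre layer on steel in circulating water. There was no insulated core, and any heat produced would have passed quickly into the bath. The diets had no real opportunity to develop different temperature histories, so the ordinary comparison will do.

1. I will keep one row per dish, because larvae sharing a dish are not independent. That gives me eight replicates for each feed.
2. I will check the sheet for entry errors and confirm that starting weights were similar between diets.
3. I will work out mean weight per living larva at both weighings, then calculate each dish's growth in percent per day as 100 × ln(final mean weight / starting mean weight) / 6.
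4. I will plot all sixteen values by diet to see their spread and spot any odd dish.
5. I will compare the diets with Welch's t-test and give the difference in mean growth with its 95% confidence interval.
6. I will report survival per dish alongside growth, since large survivors would be a poor recommendation for a feed on which many larvae died.

If one feed comes out clearly ahead, I will say that it supports faster early growth at 27 °C at this ration and moisture. The methods will describe the dishes and bath so that readers know which conditions the result covers. I have what I need and can start today.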